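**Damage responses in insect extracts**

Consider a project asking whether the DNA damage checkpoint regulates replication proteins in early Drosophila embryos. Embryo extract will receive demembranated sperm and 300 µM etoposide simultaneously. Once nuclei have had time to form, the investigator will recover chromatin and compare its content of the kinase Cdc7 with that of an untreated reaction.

Such blots come from sperm chromatin that must decondense and become a nucleus, so a drug present throughout can affect more than damage signaling. In Xenopus egg extract, this treatment produces stunted nuclei and less bound Cdc7, which checkpoint inhibition fails to restore. Results are not uniform across laboratories. Should fly extract respond likewise, the investigator would mistake a separate drug effect for checkpoint regulation.

Compare vehicle and etoposide added at 0 and 30 minutes, with and without the checkpoint inhibitor caffeine (5 mM in frog extract). Blot for Cdc7 and a checkpoint marker at matched times after sperm addition, confirm that caffeine suppresses the marker, and measure the nuclei. If only early treatment gives small nuclei or caffeine-resistant Cdc7 loss, a delay is the first remedy to try.

A student might ask, "Can I count on waiting to fix it in flies?" No, because that interval comes from frogs, and even there checkpoint activation after late dosing remains unsettled. Adopt the delay if it relieves the defects and preserves the checkpoint signal.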